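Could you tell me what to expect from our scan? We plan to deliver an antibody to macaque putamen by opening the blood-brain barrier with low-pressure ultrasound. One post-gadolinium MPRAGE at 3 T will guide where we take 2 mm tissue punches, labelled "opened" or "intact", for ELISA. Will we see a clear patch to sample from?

Your labels depend on treating anything unseen as absent. A weak signal laid over a strongly patterned background often goes unnoticed, so affected samples end up among the controls.

Leakage tends to be faint and patchy, and on MPRAGE enhancing gray matter can merge with its surroundings. You may see an undersized patch, or none. Antibody in an "intact" punch could then suggest entry without an opening. FLASH evens out the tissue, but could send you to sample a bright vessel.

Make the map with T1-SPACE, a 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE about 6.4 ms. It suppresses moving blood too, so leakage may appear as distinct foci. Not every lab finds a benefit, so pilot it beside a post-contrast gradient echo scan. Before choosing punch sites, verify that large vessels are dark and the opposite putamen is clear, and search the whole beam path.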